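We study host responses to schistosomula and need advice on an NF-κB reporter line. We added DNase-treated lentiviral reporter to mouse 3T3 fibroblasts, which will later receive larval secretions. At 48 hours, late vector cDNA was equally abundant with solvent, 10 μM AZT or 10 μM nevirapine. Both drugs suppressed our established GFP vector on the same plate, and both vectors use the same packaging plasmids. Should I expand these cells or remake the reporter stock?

Hold off on expansion, because you have not demonstrated transduction. An unchanged signal under antiretrovirals can accompany real integration when the recipients are intact schistosomula. Your vector went onto mouse fibroblasts, where inhibitor controls are valid, and the GFP wells show that both drugs worked. Read the result in the ordinary way: most of the measured DNA was probably not made by reverse transcription in these cells. Residual transfer plasmid is the leading suspect, since DNase digestion can be incomplete.

First, assay the existing DNA for a plasmid backbone region outside the packaged vector. A strong signal would point to carryover. Next, repeat the digestion with fresh DNase, or remake the stock, and wash the cells thoroughly after exposure. Finally, repeat the solvent and inhibitor wells alongside the GFP control, normalizing late cDNA to a mouse reference gene.

Expand the solvent-treated cells once their signal is clearly above background and the drugs remove most of it. Confirm that the reporter responds to a known stimulus before adding larval secretions.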